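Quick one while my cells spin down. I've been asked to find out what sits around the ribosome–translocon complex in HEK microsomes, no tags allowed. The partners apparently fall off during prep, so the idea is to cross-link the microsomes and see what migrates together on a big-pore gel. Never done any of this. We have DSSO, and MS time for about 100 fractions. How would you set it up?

Spend the 100 fractions on one cross-linked and one untreated lane of 48 slices each, after choosing the dose by blot.

1. Prepare microsomes in 50 mM HEPES pH 7.5, 150 mM potassium acetate, 5 mM magnesium acetate and 250 mM sucrose, with protease and RNase inhibitors and 100 µg/mL cycloheximide. Avoid Tris, which consumes DSSO, and EDTA, which splits ribosomes.
2. Immediately treat aliquots at 1 to 2 mg/mL with 0, 0.25, 0.5, 1 and 2 mM fresh DSSO for 30 minutes at room temperature. Quench with 50 mM Tris.
3. Solubilise in 2% digitonin for 30 minutes on ice and clear at 15,000 g for 10 minutes.
4. Run a large-pore native gel, roughly 2.5 to 9%, keeping magnesium present. Blot for Sec61, a ribosomal protein and TRAP or ribophorin I. Choose the dose that retains partners without stranding Sec61 in the pellet or well.
5. Slice, digest and run label-free MS, looking for proteins that follow both Sec61 and ribosomes more closely after cross-linking. Confirm candidates in an independent prep.

If polysomes clog the well, treat the microsomes with micrococcal nuclease and calcium, then stop with EGTA. A 10 to 40% sucrose gradient is the fallback. If partners leave during microsome isolation, cross-link earlier, in cells permeabilised with 0.015% digitonin.

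Cross-linking may hinder digitonin extraction. If every useful dose strands Sec61 in the pellet, try 1% SDS in potassium-free buffer at room temperature, with 0.1% SDS in the cathode buffer and no Coomassie. Only covalently linked partners will stay together and ribosomes may not survive, so check by blot first.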